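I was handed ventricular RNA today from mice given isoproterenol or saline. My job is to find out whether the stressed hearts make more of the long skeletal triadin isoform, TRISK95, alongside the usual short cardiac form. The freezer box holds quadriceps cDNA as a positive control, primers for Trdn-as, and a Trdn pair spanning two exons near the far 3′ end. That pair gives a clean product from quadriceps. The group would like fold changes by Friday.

I need a new forward primer, upstream of the Trdn-as promoter. In heart, that promoter also makes a sense non-coding RNA that splices its own first exon onto the distal Trdn exons. The freezer pair would count it as TRISK95 and probably flatten any induction, however clean quadriceps looks. I'll amplify from the last shared sequence, around exon 8, across the splice into skeletal-specific exons 9–10, leaving out the cardiac-specific end. That junction can also pick up TRISK51, so I'll want a western blot before calling it TRISK95.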